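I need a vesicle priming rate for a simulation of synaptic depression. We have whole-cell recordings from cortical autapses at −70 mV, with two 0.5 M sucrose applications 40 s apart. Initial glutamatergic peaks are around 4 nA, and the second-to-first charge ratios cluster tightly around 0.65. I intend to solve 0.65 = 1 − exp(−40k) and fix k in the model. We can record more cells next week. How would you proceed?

First establish how much of the missing 35% belongs to the recording. Sucrose may roughly double access resistance by the second application, a figure with limited support that needs checking on your rig. At 4 nA, an uncompensated rise from 8 to 16 MΩ predicts a peak ratio near 0.7 with a completely refilled pool. Charge is usually less distorted, but k would still come out too slow. Tight clustering does not exclude a consistent artifact.

1. Next week, deliver a −5 mV step 100 ms ahead of both applications. Step size divided by peak capacitive current gives each resistance. Compensate where stable.

2. Rescale both traces pointwise as I/(1 − IR/V), using current magnitudes, each application's uncompensated R, and V = 70 mV. Remove the steady current and integrate.

3. Calculate k from the raw and rescaled ratios, and run the simulation with both. This only tests sensitivity, since it assumes a linear conductance and ignores dendritic errors and resistance drift within a response.

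4. Verify complete depletion and recovery from desensitization before interpreting k as a priming rate. Until these checks are done, 0.65 is a relative recovery index.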